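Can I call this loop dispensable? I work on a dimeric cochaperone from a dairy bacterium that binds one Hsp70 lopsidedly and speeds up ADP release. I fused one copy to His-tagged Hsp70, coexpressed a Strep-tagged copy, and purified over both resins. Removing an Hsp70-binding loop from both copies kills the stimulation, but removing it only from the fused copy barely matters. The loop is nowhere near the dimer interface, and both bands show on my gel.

Not yet. Two tags tell you what was together on the resin. Contacts with Hsp70 may help hold the dimer together, so losing that loop can free the Strep-tagged copy afterwards. Freed copies pair into wild-type dimers, which could stimulate your Hsp70 from solution and hide a serious defect.

Run size exclusion with multiangle light scattering on the wild type, both single deletions and the double deletion, at assay temperature and preferably in assay buffer. You need one species of the predicted mass. Free cochaperone dimer, or material near twice the complex's mass, means your rate describes a mixture.

When you repurify, pool only early, stoichiometric Strep fractions, since doubly tagged homodimers elute later. Gel-filter cold and assay promptly, but still check the mass, because clean material can separate again.

Assign the loop's role from intact constructs. If deleting it from the unfused copy leaves a stable, active complex, the fused copy's loop is sufficient. Rescue by freed dimers is only an inference, so test its plausibility by titrating wild-type dimer into your double deletion.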